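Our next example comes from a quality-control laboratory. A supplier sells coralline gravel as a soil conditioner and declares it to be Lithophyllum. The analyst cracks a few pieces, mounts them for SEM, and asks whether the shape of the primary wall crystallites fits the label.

Most analysts would image the plentiful perithallus, but there, as usually in the epithallus, Lithophyllum can look misleadingly granular. An honest label could be rejected. Go instead to the hypothallus, either the basal layer or the cells creeping over an old conceptacle. Examine the outermost wall between filaments, face-on, in several cells. That is where regular rhomboidal plates show best. Finding them fits the label, although it cannot prove the genus. The evidence is thin and laboratories disagree, so try this on sequenced material before judging a shipment.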